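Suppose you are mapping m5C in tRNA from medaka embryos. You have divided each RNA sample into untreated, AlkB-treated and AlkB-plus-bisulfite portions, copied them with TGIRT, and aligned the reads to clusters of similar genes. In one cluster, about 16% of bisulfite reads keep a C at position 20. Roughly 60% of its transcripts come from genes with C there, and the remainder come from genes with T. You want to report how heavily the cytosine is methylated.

It is tempting to divide 16% by 0.6 and report 27%. That assumes the T genes contribute only T reads. However, their transcripts may carry acp3U at position 20, which survives AlkB and often causes TGIRT to insert G into the cDNA. The resulting read shows C.

Ignoring other miscalls, retention is C/(C+T) ≈ f·m + (1−f)·e. Here f is the share of transcripts encoding C, m is their conversion-resistant fraction, and e is the rate at which U-encoding transcripts read as C. If e were 0.4, uridine alone would supply the entire 16%, and division would inflate an artefact.

Work through the site in this order.

1. Keep the three libraries separate, and list the base that each expressed member encodes at position 20.
2. Assign reads to members by differences elsewhere in the molecule, and check f in the AlkB-only library. Sorting by position 20 would put miscalled reads among the C genes.
3. Measure e in U-encoding members without bisulfite. This is the decisive measurement, and it varies with enzyme and conditions. If members cannot be separated, look for the signature in clusters encoding only U20.
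4. Compare untreated and AlkB-only reads. Persistent mismatches at U suggest acp3U, whereas mismatches at C that disappear suggest m3C. Both can occur in one cluster.
5. Accept m5C only if retention persists in independently assigned C-gene reads or clearly exceeds (1−f)·e.
6. Consider plausibility. Established sites include 34, 38, 48–50 and 72. Runs of retained C in other stem positions suggest incomplete conversion, and retention at the 5′ end can come from trimming leading Ts.

If the site fails, exclude it and report probable misincorporation at a modified uridine. The acp3U assignment remains an inference until an independent method, such as mass spectrometry, confirms it.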